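Seeing more MPP8 protein on a stretch of genome, a hurried analyst would report more of HUSH, the silencing complex that contains it. Yet MPP8 also binds there independently, and can increase while HUSH disappears. Measuring the defining subunit, TASOR, resolves the ambiguity.

Similarly, the surface proteins CD25 and CD127 together mark mostly conventional helper T cells in blood. In breast tumours the same pair can mark cells resembling regulatory ones, possibly in mid-conversion, so their gene expression needs checking.

Both identifiers cover more than their reputations suggest.

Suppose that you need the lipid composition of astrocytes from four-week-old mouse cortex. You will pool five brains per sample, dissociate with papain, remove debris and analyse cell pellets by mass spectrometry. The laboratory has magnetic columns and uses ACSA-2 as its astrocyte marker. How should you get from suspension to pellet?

Match the parts before choosing.

| Case | Trusted identifier | Also included | Second identifier |
|---|---|---|---|
| Genome | MPP8 | Binding without HUSH | TASOR |
| Tumour | CD25 with CD127 | Regulatory-like cells | Gene expression |
| Cortex | ACSA-2 | Oligodendroglia | O4 |

The last row has to be learned. ACSA-2 alone can give about 60% astrocytes and a third O4-positive cells, probably because some carry its antigen. Their galactolipids would be attributed to astrocytes. Since a pellet blends everything, the second identifier must here be used to remove cells.

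Block Fc receptors for 10 minutes, add anti-O4 beads for 15 minutes at 2–8°C, wash, and load an MS column. Collect the flow-through and three 500 µL washes. Then label those cells with ACSA-2 beads and select on fresh columns. On limited evidence, purity should approach 85%, with about 6% O4-positive cells. Stain an aliquot before pelleting, and repeat the depletion if much more than 5–10% remain.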